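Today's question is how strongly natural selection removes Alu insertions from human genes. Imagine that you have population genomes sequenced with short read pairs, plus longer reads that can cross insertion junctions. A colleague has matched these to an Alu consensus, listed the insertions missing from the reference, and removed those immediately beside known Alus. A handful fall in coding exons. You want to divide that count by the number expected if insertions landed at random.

Before we divide, look at the numerator. Real coding insertions are so rare that a few false ones can make selection look much weaker than it is.

Where would they come from? One source is Alu's ancestor, 7SL RNA. Its genes and pseudogenes yield Alu-like reads, but RepeatMasker files them under srpRNA, so your colleague's filter never saw them. Throw out all candidates within 200 bp of a 7SLRNA annotation. Your total will barely move, yet your coding count may.

Another source is normal fragments of extreme length that end in a reference Alu. They mimic insertions hundreds of bases off. So when pairs are your only evidence, demand a full library fragment length of clearance from reference Alus, and at least two fragments per side. Long, uniquely anchored split reads need no such clearance, because fragment length plays no part in their placement.

These distances are starting values, so check that calls no longer pile up just outside them. Next, test the coding candidates themselves by PCR, since a random sample could miss them. Compute your expectation over the same searchable sequence. Now you may divide.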